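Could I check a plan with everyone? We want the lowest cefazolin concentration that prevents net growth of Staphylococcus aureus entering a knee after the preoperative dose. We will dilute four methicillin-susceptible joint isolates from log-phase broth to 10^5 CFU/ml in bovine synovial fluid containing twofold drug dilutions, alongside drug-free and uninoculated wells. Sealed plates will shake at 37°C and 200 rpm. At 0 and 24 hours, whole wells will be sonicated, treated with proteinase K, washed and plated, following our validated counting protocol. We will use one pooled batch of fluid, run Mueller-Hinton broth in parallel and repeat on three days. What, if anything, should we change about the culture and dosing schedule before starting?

You are modelling bacteria that arrive in a knee where cefazolin is already present, so the order of exposure matters first. Staphylococcus aureus clumps in synovial fluid, and established clumps tolerate antibiotics, which might suggest growing them before dosing. But that would model treatment of an existing infection. Adding dispersed cells to fluid containing drug matches prophylaxis and still lets them clump as they would after entry.

A colony represents any particle able to grow on agar, whether it holds one cell or a thousand. Clumping or sticking to the well could therefore pass for killing, as could drug carried onto the agar. Your validated processing of whole wells, with sonication, proteinase K and washing, addresses all three.

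The fluid could also hold counts down by itself, through scarce nutrients, antibacterial proteins or veterinary drug residues. Your drug-free wells will reveal that, and the uninoculated wells cover contaminants that might mimic survival.

Log-phase cells are probably more susceptible than cells shed from skin, but dormant cells must resume wall synthesis to multiply, and net growth is your endpoint. Beta-lactamase mainly threatens cefazolin at much heavier inocula than yours. Some drug may decay over 24 hours, though I would expect the effect to be smaller than one dilution step. Redosing or simulating clearance would only make a threshold concentration harder to interpret.

Shaking and bovine protein binding differ from conditions in a patient, so the result describes total cefazolin in this batch of fluid. That limits translation to a clinical dose without undermining your comparison with broth.

I would start with the culture and dosing schedule unchanged. On the first run, confirm that each isolate clearly multiplies in the drug-free synovial wells, since preventing growth means little otherwise. I am confident the design fits your question, and expect the three days to agree within about one twofold dilution.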